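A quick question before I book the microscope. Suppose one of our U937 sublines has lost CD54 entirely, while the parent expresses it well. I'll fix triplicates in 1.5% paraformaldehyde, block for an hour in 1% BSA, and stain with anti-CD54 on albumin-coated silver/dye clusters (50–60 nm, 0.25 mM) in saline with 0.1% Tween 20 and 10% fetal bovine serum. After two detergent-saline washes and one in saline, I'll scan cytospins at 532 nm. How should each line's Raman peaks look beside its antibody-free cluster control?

The Raman signal comes from dye held within the silver clusters, where its scattering is strongly enhanced. The antibody determines where the clusters stay after washing, so peak height reflects how many remain on each cell. CD54 is on the surface, so the particles can reach it without permeabilisation.

Could the negative line retain clusters anyway? The albumin coat, BSA block, serum and Tween all suppress general sticking, and fixed cells can't ingest particles. U937 cells do have Fc receptors, which an antibody-free control doesn't account for. However, that binding would have to rival specific binding to an abundant antigen to obscure the difference, which is unlikely in fixed, blocked and washed cells. At most I'd expect a small rise above background.

The parent should therefore give strong dye peaks, well above its antibody-free control. The CD54-null subline should give weak or barely detectable peaks, about level with its own control, and the two controls should look much alike. Go ahead and book the microscope.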